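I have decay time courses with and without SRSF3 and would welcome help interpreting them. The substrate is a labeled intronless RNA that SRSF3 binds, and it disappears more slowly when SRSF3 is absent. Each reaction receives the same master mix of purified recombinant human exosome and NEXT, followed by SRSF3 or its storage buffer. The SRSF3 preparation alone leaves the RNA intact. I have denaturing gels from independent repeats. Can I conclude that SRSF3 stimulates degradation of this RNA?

The usual first move is to quantify the full-length band and compare decay rates, and that is the right move here. Extra caution is needed when SRSF3 is removed by knockdown in HeLa cells, where the NEXT proteins RBM7, ZCCHC8 and MTR4 fall along with it. Slower decay might then reflect less machinery. Your tubes draw their machinery from one purified mix, so leaving out SRSF3 does not change how much they receive.

1. Subtract the local background from each full-length band, using unsaturated exposures.
2. Divide each value by the zero-time signal for that reaction.
3. Fit the fraction remaining to exp(−kt), or use initial rates if a single exponential fits poorly.
4. Divide the rate with SRSF3 by the rate with buffer for each repeat, and report that ratio with a confidence interval.

Your SRSF3-only reaction already argues against a contaminating nuclease. If the ratio is reliably above one, go ahead and say that SRSF3 stimulates degradation of this RNA in the reconstituted system.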